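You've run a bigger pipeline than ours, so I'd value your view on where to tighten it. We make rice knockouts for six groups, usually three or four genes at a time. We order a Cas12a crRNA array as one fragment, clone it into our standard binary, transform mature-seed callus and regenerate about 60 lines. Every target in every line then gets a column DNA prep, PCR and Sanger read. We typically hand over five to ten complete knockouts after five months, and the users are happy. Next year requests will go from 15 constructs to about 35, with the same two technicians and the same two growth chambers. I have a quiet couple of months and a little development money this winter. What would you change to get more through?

Your pipeline works, so I'd spend the winter raising the proportion of complete knockouts until you can regenerate fewer lines. Thirty-five constructs at 25 lines each is about your present load, but your current 8 to 17% success rate would give only two to four knockouts each, and sometimes none.

Start with the guide layout. Although Cas12a processes compact arrays itself, they can leave many rice lines only partly edited. Give every crRNA its own hammerhead and HDV ribozymes, and join the units by Golden Gate assembly under one ubiquitin promoter, separate from the one driving the nuclease. Together these features can make most lines complete knockouts, while either alone may fall short.

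Compact arrays do well in some labs, so compare this with your vector before switching. Include a version that also has intron-containing LbCas12a D156R if you lack it. Use identical spacers from a previous target set, culture at 28 to 30 °C, and genotype at least 30 independent resistant calli per design to get an answer within your window. Aim for at least 30% biallelic at every target, confirmed in regenerants before you cut numbers.

The surest labour saving is genotyping. Switch to crude extracts in 96-well plates and pooled, barcoded amplicon sequencing. If turnaround is too slow, Sanger sequence the weakest target first and check the others only in lines that pass. Either way, screen in culture, pot only the winners and reconfirm those before handover.

Also ask users whether three independent knockouts would do, as it usually will. Start about three constructs monthly, holding reserve callus until results arrive, since tissue culture will be your next bottleneck. I'd add routine protoplast guide testing only if your old records show that one weak guide usually limits a construct.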